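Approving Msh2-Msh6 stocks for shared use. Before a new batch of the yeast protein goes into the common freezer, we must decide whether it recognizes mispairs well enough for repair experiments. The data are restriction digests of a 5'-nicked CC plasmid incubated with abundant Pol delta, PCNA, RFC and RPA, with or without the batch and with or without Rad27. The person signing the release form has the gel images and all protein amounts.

Most people would first look for increased cutting over the polymerase mix. That can reject a good batch, because Msh2-Msh6 suppresses the strand displacement that generates this background.

1. Divide moles of Msh2-Msh6 by moles of PCNA trimer. Near 1.3, expect almost no product without nuclease, and below 1, expect partial inhibition. Titrate locally, since these guides apply to purified yeast proteins on a CC mispair.

2. Verify a blank lane by adding PCNA or using less Msh2-Msh6. Either should restore product if suppression is responsible.

3. Do not approve the batch on suppression alone. It reflects PCNA interaction and occurs even without mispair binding.

4. Measure recovery with Rad27 against the lane containing the batch without nuclease, since the polymerase-only background no longer applies.

5. Score mature product separately from total cutting. Displacement leaves one slow, flap-bearing fragment.

6. Run a mispair-binding mutant in a parallel complete reaction, because Rad27 without Msh2-Msh6 can also give normal fragments. Approve the batch if it supports mature repair where the mutant fails.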